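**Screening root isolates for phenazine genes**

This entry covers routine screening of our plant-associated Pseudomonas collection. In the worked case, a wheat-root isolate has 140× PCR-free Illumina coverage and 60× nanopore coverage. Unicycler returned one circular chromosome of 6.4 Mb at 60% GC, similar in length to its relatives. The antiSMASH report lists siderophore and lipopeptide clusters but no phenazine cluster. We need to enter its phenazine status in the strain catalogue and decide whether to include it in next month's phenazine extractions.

Use the existing assembly. Assemblers that begin with a short-read graph can omit whole clusters when extreme GC leaves parts of the genome poorly represented in Illumina data. For a strain above about 70% GC, or a very AT-rich one, we would assemble the long reads separately, polish as needed and compare nucleotide sequences before accepting a negative. This isolate is 60% GC, where that loss is not expected, so the ordinary screen is appropriate.

1. **Review the standard quality report.** Confirm the sample identity, contamination estimate and evenness of read coverage. Labs have had mixed results with hybrid completeness, so look at each strain's own depth plot. Reopen the assembly question if Illumina coverage drops out where nanopore coverage holds steady.
2. **Confirm that antiSMASH finished on the entire assembly.** A truncated input or an interrupted run can give a misleadingly short list. Save the version and settings so that the search can be repeated.
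3. **Search for the core phenazine operon with BLASTn.** Take the query from a closely related producer. A nucleotide search can find genes that annotation overlooked because of a frameshift.
4. **Inspect any partial hits in context.** Some phenazine genes resemble genes of ordinary metabolism, so an isolated match does not establish the pathway. Look for the core genes together.
5. **Record the result with its method.** If no operon is found, enter "phenazine cluster not detected in this assembly (Unicycler, antiSMASH and BLASTn)". This tells later users exactly what was tested.
6. **Proceed with the extraction schedule.** Leave the isolate out if the search is negative. A circular chromosome of the expected size, at moderate GC and with even coverage, is a sound basis for this decision, and a second assembly is unnecessary.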